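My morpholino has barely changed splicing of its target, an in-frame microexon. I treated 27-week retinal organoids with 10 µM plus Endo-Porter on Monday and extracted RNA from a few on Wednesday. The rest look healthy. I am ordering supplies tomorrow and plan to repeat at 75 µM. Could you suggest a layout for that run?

Repeat at 10 µM, because toxicity increases from roughly 25 µM and two days is too soon to judge. In organoids this mature, skipping can build for weeks.

Dose one group once and another weekly, each with matched oligo controls. Measure the skipped share of total product every week through week four. By then, hope for about a third after one dose and upwards of half after weekly doses. The evidence is limited, so follow your own trend. If you need more skipping, prolong treatment or add doses before raising the concentration.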